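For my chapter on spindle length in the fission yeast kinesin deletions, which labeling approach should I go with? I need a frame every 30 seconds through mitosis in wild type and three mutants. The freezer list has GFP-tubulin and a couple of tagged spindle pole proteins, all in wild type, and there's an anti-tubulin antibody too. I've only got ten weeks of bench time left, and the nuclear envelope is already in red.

Go with a tagged spindle pole protein, ideally Sid4 or Pcp1 in green, and cross it into the three mutants. Pole-to-pole distance is easy to track automatically, and it avoids GFP-tubulin's effects on microtubule dynamics, which can matter in kinesin deletions. The antibody needs fixed cells, so it can't give you time courses.

Check colors, mating types and selection markers today, then start all the crosses together, bringing the red envelope marker along. Allow about three weeks to get verified strains, and keep two isolates of each. If a cross is troublesome, tag the gene directly by PCR in that mutant. Meanwhile, work out imaging in wild type.

Start with log-phase cells on EMM agarose pads at a steady 25°C, taking about 11 slices at 0.5 µm spacing every 30 seconds for 45 to 60 minutes. Keep exposures around 50 to 100 ms and image red sparingly. Measure distances in 3D, align traces at anaphase B onset, and aim for 30 cells per strain across three days.

GFP-tubulin is better if neither pole tag is green or you need to see spindles buckle or break, which poles alone won't reveal. Set up those crosses now too, since they cost little and give you a fallback by week four.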